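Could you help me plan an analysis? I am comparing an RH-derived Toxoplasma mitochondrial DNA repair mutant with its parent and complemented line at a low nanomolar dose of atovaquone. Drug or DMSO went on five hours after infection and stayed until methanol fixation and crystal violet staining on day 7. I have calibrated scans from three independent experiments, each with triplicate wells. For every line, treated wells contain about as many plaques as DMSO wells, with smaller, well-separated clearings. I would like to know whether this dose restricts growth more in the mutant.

Your treated wells contain as many plaques as their controls, which means that essentially every parasite able to found a plaque is already represented in the scans. With a repair mutant under continuous atovaquone, I would otherwise worry about survivors growing too slowly to clear the monolayer. That produces empty or sparse wells at day 7 and calls for checking vacuoles and incubating to about day 12. Here the plaques are all present, so analyse the day-7 plates as usual.

1. Code the scans so that whoever measures them cannot identify the line or treatment.
2. Count all plaques, checking the smallest under a stereomicroscope. For each line and experiment, calculate percent survival as 100 × mean treated count / mean DMSO count. This documents that plaque formation was preserved.
3. Outline the plaques using one boundary rule throughout, and convert pixels to square millimetres. Exclude plaques cut off by the well edge from the area measurements, but keep small ones, since dropping them would understate inhibition.
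4. Find the mean plaque area in each well, then average the triplicates.
5. Calculate relative area as 100 × treated area / DMSO area for the same line in the same experiment. This matters most for your question, because the mutant may make smaller plaques even without drug.
6. Compare the logarithms of those ratios between lines, keeping them paired by experiment. Your sample size is three, however many plaques you trace, so show all three values and a confidence interval.
7. Check whether the complemented line moves back towards the parent. Rescue may be partial because earlier mitochondrial DNA damage can persist.

A consistently lower relative area in the mutant would mean that atovaquone restricts its plaque growth more. State the dose and day with that conclusion, since it does not predict survival at micromolar concentrations.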